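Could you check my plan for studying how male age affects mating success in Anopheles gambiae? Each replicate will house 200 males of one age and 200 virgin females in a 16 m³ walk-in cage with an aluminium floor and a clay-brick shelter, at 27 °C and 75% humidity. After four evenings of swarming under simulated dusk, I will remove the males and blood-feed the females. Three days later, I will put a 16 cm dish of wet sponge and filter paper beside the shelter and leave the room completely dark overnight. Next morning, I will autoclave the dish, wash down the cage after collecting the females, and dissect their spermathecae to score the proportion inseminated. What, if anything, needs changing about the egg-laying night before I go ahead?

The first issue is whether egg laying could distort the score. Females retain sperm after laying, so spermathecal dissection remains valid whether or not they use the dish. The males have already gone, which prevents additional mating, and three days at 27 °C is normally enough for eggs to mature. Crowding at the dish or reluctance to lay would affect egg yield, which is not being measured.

Could darkness influence the comparison by another route? Lighting matters for swarming, but all four evenings of swarming take place under simulated dusk. By the time the dish goes in, the males have been absent for three days, and each female's mating status is fixed. The final night is also identical for every male age group, so it introduces no difference in treatment.

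The remaining question is whether it selects which females are scored. That would happen if only those found at the dish, or only those known to have laid, were dissected. The plan instead collects the females from the cage regardless of laying. Some eggs may end up on the aluminium, but their mothers remain available for dissection, and washing down is already scheduled. Recovering a larger share of eggs that are then discarded would supply no further information about mating.

The egg-laying night should go ahead as written, in complete darkness and with the existing dish and floor. Confidence is high, because the result depends on stored sperm, which persists whether or wherever a female lays.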